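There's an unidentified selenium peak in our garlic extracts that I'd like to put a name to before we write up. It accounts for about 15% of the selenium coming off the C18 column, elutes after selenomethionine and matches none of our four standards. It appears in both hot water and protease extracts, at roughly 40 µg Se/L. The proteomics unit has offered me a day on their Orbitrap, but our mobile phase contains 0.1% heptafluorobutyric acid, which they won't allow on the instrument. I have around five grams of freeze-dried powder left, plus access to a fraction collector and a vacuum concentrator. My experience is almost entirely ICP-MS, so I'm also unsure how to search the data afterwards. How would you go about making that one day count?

I'd spend the effort beforehand on a concentrated, HFBA-free fraction. My first candidate is gamma-glutamyl-Se-methylselenocysteine, a major garlic species, followed by gamma-glutamyl-selenomethionine. If the first isn't among your standards, buy it and spike an extract now.

Try 0.1% formic acid with a shallow methanol gradient, about 2 to 30%, on an aqueous-compatible C18 that has never seen HFBA. Locate the peak by ICP-MS, injecting a fraction from the old method to confirm which it is. If you need HFBA for resolution, collect with it and repurify in formic acid, since evaporation alone won't reliably remove it. Agree that route with the unit first.

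Extract one gram in 10 to 20 mL of hot water, which avoids protease peptides, and keep the rest in reserve. Concentrate, pool ten to twenty collections and reduce to about 100 µL with little heat. Aim for 0.5 to 1 mg Se/L, which takes roughly 3 to 5 mL of your present extract with half lost along the way. Check that the peak survives, then freeze it.

Take the fraction, a matching blank, crude extract, standards and your clean column. Ask for positive electrospray, m/z 100 to 1000, at 60,000 resolution or more. Make sure singly charged ions are selected for fragmentation, because proteomics methods usually exclude them. Run SeMet first to check sensitivity, then the fraction, and save the afternoon for targeted fragmentation at stepped collision energies.

Search while you're there, using FreeStyle or Qual Browser to extract m/z 313.030 and 327.045 within 5 ppm for the two protonated candidates. Otherwise, look for selenium-80 and selenium-78 partners that coelute 1.999 apart, with the lighter about half as intense. Fragment both, since fragments retaining selenium keep that spacing. Take home mzML files for further searching in MZmine.

Matching retention and fragments to an authentic standard lets you name the compound firmly. Without one, report the formula and a putative identity.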